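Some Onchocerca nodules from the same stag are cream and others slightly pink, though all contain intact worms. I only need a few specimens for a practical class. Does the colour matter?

No, colour doesn't matter for a practical class. Cream and slightly pink nodules are both normal, and the difference mostly reflects blood in the capsule or staining after death. Intact worms are what count.

Choose plump nodules that give slightly when pressed, and skip any that are gritty or cheesy inside, as these tend to hold degenerating worms. One per pair of students, plus a few spares, is plenty. For a class within a day or two, keep them in 0.9% saline in the fridge. Otherwise, nick the capsules and store them in about ten volumes of 70% ethanol, with 5% glycerol to limit brittleness.

Have students tease them open under saline with mounted needles and a dissecting microscope. The long, tangled females nearly always break, so prepare a demonstration specimen beforehand. A fragment of mature female squashed under a coverslip will often release microfilariae, which show well at 100 to 400 times magnification.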